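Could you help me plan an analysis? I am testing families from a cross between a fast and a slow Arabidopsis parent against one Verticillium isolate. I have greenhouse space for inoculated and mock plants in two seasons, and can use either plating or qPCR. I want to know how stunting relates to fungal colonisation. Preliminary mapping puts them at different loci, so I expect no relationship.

I would provisionally expect your less stunted families to carry somewhat more fungus. Slow families can both lose more height and be less colonised, which links the traits even when their loci differ. Step 4 matters most.

1. Record days to maturity, D, in the mock plants. Infection accelerates slow families more, so inoculated plants give distorted dates.

2. Divide each family's mean inoculated height by its mock mean to get H. This allows for inherited dwarfing.

3. Score colonisation, C, as each family reaches first fruit maturity, because shoot invasion starts around flowering. Plating shoot tips is better for light colonisation, while qPCR better separates heavy loads.

4. Before predicting independence, calculate r(H,D) × r(C,D). This is the correlation that development alone would produce. Two moderately negative values give something like +0.3, a loose trend but enough to make selection by appearance favour susceptibility to spread.

5. Find the remaining association as [r(H,C) − r(H,D)r(C,D)] / √[(1 − r(H,D)²)(1 − r(C,D)²)], with an interval from bootstrapping families. If it is near zero, development may explain most of the trend, although causation remains open.

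6. Include the same reference lines in both seasons, and analyse each season by itself. Stunting ranks can reverse even while colonisation ranks hold.

7. Map and select the traits separately, and compare their loci with those for D. Any overlap could be linkage or pleiotropy. If H gives no repeatable loci, map inoculated height without the genetic dwarfs, and confirm that those loci are absent from the mock data.

My expected direction rests on limited greenhouse evidence, and the relationship may be weaker with qPCR than with plating. Let your own two developmental correlations settle the prediction. If your families turn out to mature together, expect little effect through this route.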